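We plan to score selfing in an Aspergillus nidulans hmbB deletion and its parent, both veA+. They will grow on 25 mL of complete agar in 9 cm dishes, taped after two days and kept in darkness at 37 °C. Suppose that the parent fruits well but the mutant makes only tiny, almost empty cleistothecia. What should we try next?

Most people would suspect inhibition by light, but your plates will be dark. I would look instead at your use of one aeration setting for two different strains. Any shared condition shortchanges whichever candidate is further from its optimum. Chemists meet this when a solvent chosen to dissolve iridium catalysts hastens the breakdown of a rival catalyst, making it look feeble.

Tape can likewise make your mutant seem nearly sterile, and the tolerant parent gives no warning. Tighter sealing is the wrong move, because hmbB deletions apparently need intermediate oxygen restriction. Ordinary unsealed plates fail too.

Pour 40–45 mL per dish for both strains and leave the lids untaped throughout, keeping taped and ordinary unsealed plates for comparison. Search the colony perimeter for the few normal-sized cleistothecia. Ascospores take four to six weeks to become abundant and lose viability meanwhile, so score at four, when a few are still alive.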